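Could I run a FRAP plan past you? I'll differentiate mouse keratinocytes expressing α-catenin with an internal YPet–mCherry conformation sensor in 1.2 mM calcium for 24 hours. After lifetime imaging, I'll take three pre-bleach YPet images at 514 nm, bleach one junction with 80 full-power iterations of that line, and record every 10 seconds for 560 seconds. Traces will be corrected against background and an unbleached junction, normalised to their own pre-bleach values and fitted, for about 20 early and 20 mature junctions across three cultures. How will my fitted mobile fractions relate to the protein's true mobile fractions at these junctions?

Let's write down what we detect: the number of fluorescent YPets, each dimmed by its FRET efficiency. Our 514 nm bleach may also destroy some mCherry, brightening surviving donors. But if both pools are affected alike, that only changes the bleach depth, which cancels when we calculate (plateau − post-bleach)/(pre-bleach − post-bleach).

What if mobile and immobile molecules have different conformations? We then overcount the brighter pool. With illustrative efficiencies of 10% and 20%, a true 50% mobile fraction reads as 45/85, or 53%. We would need a very large FRET contrast to be seriously misled, and uniform differences between junctions normalise away.

Now imagine that nothing exchanges. We could still see a little recovery from YPet leaving reversible dark states, although 80 full-power iterations should make most bleaching permanent. If roughly 5% returned, a true 50% would read as 52.5%. Bleaching a fixed junction would give us an approximate check.

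So we expect the fitted fractions to track the true ones, probably within several percentage points, and to support the comparison of early and mature junctions. We should fit from the measured post-bleach level and read "mobile" as exchanging on the roughly nine-minute timescale recorded.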